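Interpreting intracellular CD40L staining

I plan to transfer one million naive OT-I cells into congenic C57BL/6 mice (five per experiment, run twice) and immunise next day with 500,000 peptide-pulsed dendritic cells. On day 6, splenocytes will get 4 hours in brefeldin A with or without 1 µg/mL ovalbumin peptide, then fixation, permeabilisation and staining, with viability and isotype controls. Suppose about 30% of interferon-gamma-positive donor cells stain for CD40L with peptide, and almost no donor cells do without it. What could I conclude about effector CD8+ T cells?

The congenic marker identifies the transferred OT-I cells, so the signal can be assigned to CD8+ T cells and not to host CD4+ helpers, the more familiar source of CD40L. Interferon-gamma production on day 6 marks them as effectors. Brefeldin A holds newly made CD40L inside the cell, allowing you to detect a protein that is otherwise only briefly on the surface.

Could 30% simply be background from large, activated cells binding antibody after permeabilisation? If so, the unstimulated donor cells, which are the same day 6 effectors processed identically, should also stain. Almost none do, and the viability and isotype controls cover dead cells and any extra stickiness after stimulation. The staining therefore reflects a response to peptide.

You could conclude that effector CD8+ T cells can make CD40L within four hours of meeting their antigen again, with little or none detectable beforehand. In this OT-I response to dendritic cell immunisation, a substantial minority does so, amounting to about three in ten interferon-gamma producers.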